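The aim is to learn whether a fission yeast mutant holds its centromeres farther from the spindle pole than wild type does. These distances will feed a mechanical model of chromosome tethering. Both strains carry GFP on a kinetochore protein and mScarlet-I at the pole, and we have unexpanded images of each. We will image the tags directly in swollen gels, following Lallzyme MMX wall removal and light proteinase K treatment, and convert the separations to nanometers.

The model needs distances from evenly expanded cells, so wall digestion will contain no protease inhibitors. Although inhibition might seem to protect the tags, Lallzyme's weak protease appears to complete the homogenization that minimal proteinase K cannot achieve alone. A cell reaching half the assumed expansion would yield distances half their true size.

1. Fix for 10 minutes in 3.2% paraformaldehyde and 0.1% glutaraldehyde. Wash in PBS, then twice in citrate/phosphate buffer, pH 5.8, containing 1.2 M sorbitol.
2. Incubate about 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C. Confirm the dose for the lot, since 10 mg/ml is also used. Allow no detergent up to this point, as it can cost about a third of the signal overall.
3. Wash twice in PBS with 1.2 M sorbitol, anchor overnight in that solution with 0.1 mg/ml Acryloyl-X, and wash again.
4. Form the gel with 0.05% fresh glutathione to shield the tags from radicals. Excess weakens the gel.
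5. Assay proteinase K on casein with Folin reagent, reading at 660 nm against tyrosine standards. The nominal dose is 3 U/ml divided by the active fraction.
6. Digest for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Swell in water, expecting about half the mScarlet-I signal to remain.
7. Require approximately fivefold increases in cell width and nuclear diameter in each strain. Hourglass outlines indicate leftover wall, small cells at the gel bottom suggest inadequate proteolysis, and blurred borders suggest uneven swelling. Use the lowest proteinase K dose that passes, retitrating after any change in wall digestion.
8. Divide separations by each preparation's cellular expansion factor before fitting the model.

The case against inhibitors is qualitative and comes from a single laboratory. A parallel aliquot with PMSF will show whether it holds for our strains.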